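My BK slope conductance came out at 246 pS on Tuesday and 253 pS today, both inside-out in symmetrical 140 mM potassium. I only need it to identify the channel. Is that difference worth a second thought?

No. Those values differ by about 3%, which is ordinary variation between patches, and both are right where BK should be in symmetrical 140 mM potassium. A couple of degrees in room temperature, or a small difference in how the amplitudes were fitted, could account for all of it.

Call it about 250 pS and carry on. Together with reversal near 0 mV and more openings on depolarization, that is convincing identification. If you want one more piece of evidence for a figure, switch the bath on your next patch from about 10 µM free calcium to a calcium-free EGTA solution while holding at +40 mV. Activity should collapse and then recover when calcium returns. For the write-up, give the mean, standard deviation and number of patches, along with the potassium concentration and temperature.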